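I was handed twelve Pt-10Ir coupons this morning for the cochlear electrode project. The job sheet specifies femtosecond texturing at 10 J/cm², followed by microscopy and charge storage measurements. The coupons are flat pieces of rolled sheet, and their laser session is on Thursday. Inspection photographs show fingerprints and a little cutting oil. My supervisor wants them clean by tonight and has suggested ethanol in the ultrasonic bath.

I need to work out whether the bath could harm anything on these parts. The alloy and fluence give me pause, because pillars formed near 10 J/cm² carry fragile features. Even a minute of sonication can knock away fragments as large as 5–10 µm. Charge storage and capacitance then drop, although the surface still looks well structured.

However, that damage requires the pillars to exist, and these coupons do not meet the laser until Thursday. Today they are smooth metal with grease on it, which is just what an ultrasonic bath is good for. I have no reason to arrange special equipment or compare cleaning methods for this step.

I will sonicate them in ethanol as suggested, rinse with fresh solvent and dry them with clean nitrogen. After checking that the oil and prints are gone, I will move them with tweezers into a covered container. Removing the laser debris later is a separate job, for which I would choose CO₂ snow. Tonight's degreasing can go ahead as planned.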